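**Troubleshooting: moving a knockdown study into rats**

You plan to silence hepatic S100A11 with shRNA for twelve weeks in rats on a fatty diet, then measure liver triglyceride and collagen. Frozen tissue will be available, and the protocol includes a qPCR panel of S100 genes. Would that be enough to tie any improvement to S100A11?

**Risk.** It would not. In male Pten-deficient mouse liver, a month of S100A11 shRNA lowers S100A10 protein while its transcript stays level, and three-day cultures give no warning. The best bet is that something happens after transcription. In rats, treat the same loss as a suspicion worth a cheap blot.

**Consequence.** Knocking down S100A10 reduces diet-induced fibrosis, so you would have to wonder whether it earned some of your collagen benefit. Don't bet on a direction for triglyceride, as labs have found both less and more steatosis.

**Check.** Take seven or eight livers each from knockdown and control-shRNA rats, at one month and at twelve weeks. Run 10 µg of protein on a 15% gel, probe with antibodies that tell rat S100A10 from S100A11, and measure both mRNAs.

**Response.** If S100A10 drops, the first thing to try is another equally potent hairpin. Should that lower it too, silence S100A10 alone to learn what it does in your rats, and restore it during S100A11 knockdown. Order those extra animals only after a blot confirms the loss.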